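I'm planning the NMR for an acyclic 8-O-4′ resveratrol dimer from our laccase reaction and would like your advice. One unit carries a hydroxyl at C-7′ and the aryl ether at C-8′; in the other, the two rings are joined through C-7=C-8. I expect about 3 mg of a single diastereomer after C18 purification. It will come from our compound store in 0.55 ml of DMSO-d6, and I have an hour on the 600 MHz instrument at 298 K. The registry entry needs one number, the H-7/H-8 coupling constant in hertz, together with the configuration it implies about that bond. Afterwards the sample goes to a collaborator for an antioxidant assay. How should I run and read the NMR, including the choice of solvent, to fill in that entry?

My first hesitation is the solvent. In acyclic 8-O-4′ compounds, assigning erythro or threo from a vicinal coupling relies on an internal hydrogen bond favoring particular rotamers, usually in chloroform, and DMSO disrupts that. But with the numbering given, that concerns H-7′/H-8′. The entry asks about H-7/H-8, across a double bond that cannot rotate. This is an ordinary stilbene coupling, typically about 16 Hz for E and 12 Hz for Z, whatever the solvent. Exchanging solvent would gain me nothing.

Is there enough material? Taking a molecular weight of about 472, 3 mg in 0.55 ml is roughly 12 mM, ample within minutes at 600 MHz. DMSO broadens lines slightly, but nowhere near enough to blur a 4 Hz distinction.

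Could I pick the wrong signals? I expect E vinyl protons near 6.8 to 7.1 ppm, or Z nearer 6.4, among the aromatics and far from water and residual solvent. Aromatic splittings of about 2 and 8 to 9 Hz are distinguishable from either. The vinyl doublets may lean toward each other, but the spacing within each still equals J.

That leaves handling. Stilbenes can photoisomerize, and DMSO can interfere with some antioxidant assays, but both risks are cheaply managed.

I would run the sample as supplied in DMSO-d6 at 298 K, collecting a standard proton spectrum with 32 scans and about four seconds of acquisition. I would find the two vinyl doublets with matching splittings and enter the measured J, assigning E if it is near 16 Hz, as I expect from trans-resveratrol, or Z if near 12 Hz. I am very confident this will settle the entry. I would keep the tube in foil and tell the collaborator to use a matched DMSO blank.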